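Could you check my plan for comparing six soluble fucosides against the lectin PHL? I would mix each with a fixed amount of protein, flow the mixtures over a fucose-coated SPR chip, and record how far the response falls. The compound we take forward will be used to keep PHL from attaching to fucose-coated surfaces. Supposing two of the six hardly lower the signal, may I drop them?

A hurried report might call those two compounds non-binders, which is more than competition can show. Free galactose barely displaces fucose from PHL, yet binds about as tightly in pockets of its own. A claim of no binding, or the choice of an inert control, therefore needs a direct measurement in solution.

Your compound's job, however, is to stop attachment to fucose, and that is exactly what the chip measures. Binding elsewhere would not rescue a compound that leaves attachment intact. For fucosylated ligands of PHL, SPR competition also gives relative potencies within roughly a factor of two of those from calorimetry.

Run a dilution series of each fucoside, keeping protein concentration and contact time constant. Include protein alone and a free fucose series. Subtract the reference channel, plot percentage inhibition against concentration, and fit the concentration that halves the response, the IC50. Divide the IC50 of fucose by that of each compound to get its relative potency.

Record the two weak compounds as poor inhibitors, drop them, and advance the strongest blocker.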